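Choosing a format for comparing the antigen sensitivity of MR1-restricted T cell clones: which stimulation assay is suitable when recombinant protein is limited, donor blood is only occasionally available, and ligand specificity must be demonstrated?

Use an MR1-expressing cell line pulsed with titrated ligand, and measure IFN-γ by ELISPOT or ELISA. This needs neither recombinant MR1 nor donor presenting cells.

1. Choose one line, such as THP-1, C1R or BEAS-2B, and freeze a large bank. MR1 overexpression helps with weak ligands but can raise background and compress differences between clones.
2. Pulse for two to four hours with eight to ten dilutions, then wash. For 5-OP-RU, start around 1 pM to 100 nM, diluting just before use because it is unstable in water.
3. For ELISA, culture about 25,000 T cells with 50,000 presenting cells overnight in triplicate. For ELISPOT, start with 500 to 2,000 T cells so spots stay countable.
4. Show ligand specificity with vehicle, Ac-6-FP alone and Ac-6-FP competition. Confirm MR1 dependence with antibody 26.5 against an isotype control, or with MR1 knockout cells.
5. Compare EC50 values and report maximum responses separately, testing clones at the same interval after expansion alongside a reference clone.

I'd choose ELISA for full curves, ELISPOT when clone numbers are limiting, and CD137 staining if some clones make little IFN-γ. Save donor blood for confirming the ranking on primary DCs.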